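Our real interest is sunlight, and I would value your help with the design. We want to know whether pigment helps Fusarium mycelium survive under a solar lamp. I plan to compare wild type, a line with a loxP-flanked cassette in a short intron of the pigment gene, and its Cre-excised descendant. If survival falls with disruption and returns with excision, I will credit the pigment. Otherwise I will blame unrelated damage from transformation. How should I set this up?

Change the insertion site first, because your inference depends on the excised line regaining its pigment. Cre leaves a 34 bp loxP scar. In a short Fusarium intron, this can substantially impair gene function even when the donor, branch point and acceptor are intact. If that line survived poorly, you could blame transformation damage when it was simply short of pigment.

Put the cassette just upstream of the start codon, starting at 7 bp. It still switches the gene off there, and the scar allows much better recovery. Confirm integration and colour loss, single-spore purify twice, excise, and identify excisants with a three-primer PCR that separates the wild-type, disrupted and excised alleles.

Results differ between labs, so check your gene's recovery before any lamp exposure. Grow equal plugs of all three lines together under your assay conditions, and compare both onset and intensity of colour. Expect the excisants largely to match the wild type, and take those into the survival assay. If they lag or stay pale, make the rescued line by scarless replacement.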